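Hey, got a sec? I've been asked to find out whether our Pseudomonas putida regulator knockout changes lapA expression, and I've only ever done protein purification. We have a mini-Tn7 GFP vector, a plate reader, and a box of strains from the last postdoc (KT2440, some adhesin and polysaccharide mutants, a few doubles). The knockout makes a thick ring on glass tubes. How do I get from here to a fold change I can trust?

I'd put a lapA promoter-GFP fusion into the Tn7 site and compare KT2440 with your single knockout. That ring means cells are leaving suspension, which distorts both OD and fluorescence, so you'll need to disperse them.

1. Verify both strains by PCR. If the box has a lapA or polysaccharide mutant and its matching regulator double, verify those and run them alongside. They should be easier to handle, but a shared deletion only cancels out if it doesn't interact with your knockout, which you don't know yet.
2. Clone the whole intergenic region upstream of lapA ahead of GFP, with a ribosome binding site, and sequence it. Check that the vector's resistance marker is free in your strains.
3. Electroporate it with a transposase helper such as pTNS2, and confirm insertion downstream of glmS by PCR. Put the promoterless vector into each background as well.
4. Dilute overnight cultures to an OD600 of 0.02 in a defined medium such as M9 with citrate, since LB fluoresces. Grow at 30 °C in tubes as for the ring, checking that it still forms. At each time point, scrape one tube's ring into its liquid and disperse thoroughly. Use 150 µL per well in a black, clear-bottomed plate, and read OD and GFP (about 485/515 nm) at a fixed gain that doesn't saturate.
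5. Subtract medium blanks, divide fluorescence by OD (or total protein if clumps persist), and subtract the matching promoterless value. Divide knockout by parent at the same OD, in both exponential and early stationary phase.
6. Repeat on three days from fresh colonies, averaging replicate wells within each day. Report the geometric mean of the daily ratios for KT2440 and the single knockout, with a confidence interval calculated on their logs. If a non-sticky pair agrees closely, you can try it for shaken plate time courses, reading every 15 minutes.

Run one pilot plate first, because P. putida's pyoverdine can add background, and adding iron suppresses it. If the signal is weak, use RT-qPCR with two stable reference genes. That is also the best confirmation in the lapA-intact strains, along with restoring the regulator to see the effect reverse.

An unchanged reporter would be a believable result, since c-di-GMP also controls how much LapA stays on the surface, through LapD and LapG.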